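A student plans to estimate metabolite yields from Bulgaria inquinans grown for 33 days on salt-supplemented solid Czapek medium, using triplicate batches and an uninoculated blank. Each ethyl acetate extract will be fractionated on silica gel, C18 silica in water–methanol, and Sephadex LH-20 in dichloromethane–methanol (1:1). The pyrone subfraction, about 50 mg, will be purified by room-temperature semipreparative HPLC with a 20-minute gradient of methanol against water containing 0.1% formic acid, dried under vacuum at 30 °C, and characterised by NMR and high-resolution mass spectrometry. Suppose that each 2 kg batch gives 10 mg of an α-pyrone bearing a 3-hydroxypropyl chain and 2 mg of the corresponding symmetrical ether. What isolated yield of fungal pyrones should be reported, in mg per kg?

If the reported yield proved wrong despite a clean blank and convincing spectra, the likeliest hidden step would be a chemical change to a fungal compound during isolation. The blank contains no pyrone to transform, and NMR and mass spectrometry establish structure without establishing origin. The suspect would be the symmetrical ether, formally two molecules of the alcohol minus water. If it formed entirely during purification, the yield of that compound as a natural product would be zero.

That would require about a sixth of the alcohol to condense. A 3-hydroxypropyl group is an unactivated primary alcohol, insulated from the ring by saturated carbons, so it has no easy route to a stabilised cation. Such etherification normally needs strong acid and temperatures well above 100 °C. Here it meets 0.1% formic acid, at roughly pH 3, for 20 minutes at room temperature. Water and methanol also outnumber the pyrone by thousands to one, so any activated intermediate would be hydrolysed or give the methyl ether long before meeting a second pyrone. Drying concentrates the sample, but it also removes the volatile acid at only 30 °C, and a trace of formate ester is more plausible than a dimer. Silica and the brief dichloromethane–methanol step are likewise far too mild. An artefact on the milligram scale is therefore very unlikely.

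Losses across the columns will make recovery lower than the amount originally in the culture, but an isolated yield includes those losses by definition.

Both compounds should be counted as fungal products. The reported isolated yield is 12 mg per 2 kg, or 6 mg per kg of solid culture medium, comprising 5 mg/kg of the hydroxypropyl pyrone and 1 mg/kg of its ether.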